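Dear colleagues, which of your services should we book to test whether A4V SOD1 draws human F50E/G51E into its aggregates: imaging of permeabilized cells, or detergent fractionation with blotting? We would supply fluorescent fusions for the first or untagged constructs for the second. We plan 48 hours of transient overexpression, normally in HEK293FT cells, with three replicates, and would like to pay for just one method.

The choice turns on what your modified partner does when left to itself. A method can reveal recruitment clearly only if the unrecruited protein gives little signal, and an engineered protein may be quiet in one method and loud in another. For your monomer, fractionation is the loud one, and it would make A4V seem an effective recruiter whether or not the two ever met.

Untagged F50E/G51E has a near-native fold when purified, but after 48 hours in HEK293FT cells it is about as insoluble as A4V itself, probably owing partly to the lost dimer contact. Its presence in a pellet cannot by itself answer your question.

Please book the imaging. We will apply 0.1% saponin for 30 minutes before fixation and look for monomer that remains in A4V inclusions. Human monomer fusions expressed alone wash out, which we should confirm in your cells, so send each fusion for separate transfection. Send both tag arrangements too, avoiding TurboRFP, which drives even wild type into inclusions. RFP-tagged monomer can join YFP-tagged inclusions while the reverse shows little, and we would report that as inconclusive. However cleanly the fusion washes out, don't take that as approval for pelleting later. That would need its own monomer-only baseline, beside wild type and A4V.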